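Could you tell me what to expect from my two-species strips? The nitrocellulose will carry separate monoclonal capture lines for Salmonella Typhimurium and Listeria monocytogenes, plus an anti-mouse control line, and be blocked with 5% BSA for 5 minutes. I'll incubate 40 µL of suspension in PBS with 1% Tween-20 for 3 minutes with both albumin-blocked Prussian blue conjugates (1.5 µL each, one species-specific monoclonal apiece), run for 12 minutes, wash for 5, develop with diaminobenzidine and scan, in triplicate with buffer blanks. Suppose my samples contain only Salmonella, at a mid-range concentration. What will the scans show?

You should see a clear brown Salmonella line, a strong control line, and a Listeria line at about the level of your buffer blanks. The blanks should show only the control line.

The Salmonella cells bind their own conjugate and are caught by their capture antibody, and the retained Prussian blue then catalyses diaminobenzidine deposition. Spare conjugate of either kind binds the anti-mouse line.

Could mixing the reagents colour the wrong line? The Listeria capture antibody would have to hold labelled Salmonella, or a conjugate would have to stick there directly. But these are species-specific monoclonals against very different surfaces, one Gram-negative and the other Gram-positive, so cross-recognition is unlikely. As for general stickiness, the membrane and particles are both blocked, Tween is present throughout the run, and you wash before developing. A mid-range load also makes trapping of large bacterial clumps unlikely. I don't see enough there to produce a false line, so I'd expect all three replicates to read Salmonella-positive and Listeria-negative.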